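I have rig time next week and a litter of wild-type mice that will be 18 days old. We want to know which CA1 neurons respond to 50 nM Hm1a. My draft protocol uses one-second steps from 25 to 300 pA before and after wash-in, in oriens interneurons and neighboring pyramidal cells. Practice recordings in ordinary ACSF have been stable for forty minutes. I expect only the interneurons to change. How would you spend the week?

Spend it measuring synaptically evoked spikes. Long somatic steps can miss Hm1a's effect, probably because they bypass dendritic amplification.

Keep your ACSF free of blockers and hold cells near −60 mV. Tune Schaffer collateral shocks for each cell until ten at 1 Hz evoke four to six spikes. Wash in Hm1a, leave the intensity untouched, and repeat. Near threshold, a few millivolts turn failures into spikes.

Compare each group's probability change with time-matched vehicle. Expect pyramidal cells, as well as interneurons, to fire on more trials despite intact inhibition.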